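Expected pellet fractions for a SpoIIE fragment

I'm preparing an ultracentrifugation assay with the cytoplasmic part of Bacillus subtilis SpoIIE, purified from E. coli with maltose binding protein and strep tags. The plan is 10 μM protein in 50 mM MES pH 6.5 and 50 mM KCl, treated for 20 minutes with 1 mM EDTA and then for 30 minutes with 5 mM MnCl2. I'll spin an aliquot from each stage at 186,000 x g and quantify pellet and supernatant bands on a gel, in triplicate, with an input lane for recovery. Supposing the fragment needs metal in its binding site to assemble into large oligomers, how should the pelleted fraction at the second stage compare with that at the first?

Let's think about what a pelleting assay relies on. It works well for polymers such as actin and tubulin because the subunits stay soluble, the assemblies sediment much faster, and the trigger does not simply precipitate the protein. Our fragment lacks the membrane segments and carries a solubilising tag. At roughly 100 kDa, its monomer should sediment only slightly in a typical spin of 20 to 30 minutes, while large oligomers will pellet much more readily.

We also need the metal switch to work. EDTA at 1 mM is a hundredfold excess over protein and should strip exchangeable metal, even at pH 6.5. Adding 5 mM manganese then leaves about 4 mM free. MES binds it weakly and easily absorbs the protons released from EDTA.

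Could that much manganese cause nonspecific aggregation that we would mistake for assembly? A pellet alone cannot distinguish the two, and low salt can favour protein association. To mislead us, though, manganese would have to precipitate a substantial share of the protein within 30 minutes. SpoIIE has a PP2C-type phosphatase domain, a family routinely handled in millimolar manganese. We have no polyhistidine tag for the metal to bridge, no phosphate to precipitate it, and a pH at which its oxidation is very slow. Wholesale aggregation is therefore unlikely. Adding about 10 mM EDTA to a manganese-treated aliquot before spinning would be a useful confirmation, since metal-dependent oligomers should largely return to the supernatant.

On your supposition, we expect a clearly larger pelleted fraction after manganese than after EDTA. Most protein should remain in the supernatant at the first stage, with a small background pellet. At the second, the pellet band should grow as the supernatant band weakens, with their sum close to the input. The exact increase will depend on oligomer size and spin time.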